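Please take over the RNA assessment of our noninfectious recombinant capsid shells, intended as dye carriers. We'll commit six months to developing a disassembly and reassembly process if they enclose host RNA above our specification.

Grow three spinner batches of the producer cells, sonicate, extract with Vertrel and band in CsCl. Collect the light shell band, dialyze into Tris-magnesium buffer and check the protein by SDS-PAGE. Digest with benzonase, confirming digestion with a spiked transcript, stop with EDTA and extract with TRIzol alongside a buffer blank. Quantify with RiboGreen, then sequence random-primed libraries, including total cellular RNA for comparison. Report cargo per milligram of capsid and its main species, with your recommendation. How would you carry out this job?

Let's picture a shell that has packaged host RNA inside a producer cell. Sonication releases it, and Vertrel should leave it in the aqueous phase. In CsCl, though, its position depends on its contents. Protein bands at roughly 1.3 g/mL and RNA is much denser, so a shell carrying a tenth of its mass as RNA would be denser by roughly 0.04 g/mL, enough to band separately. The light band, our intended carrier, therefore holds the emptiest shells, and even a little RNA from another source could dominate its signal.

Could RNA reach that band without a shell? Sonication also releases cellular RNA-protein complexes. Stable, protein-rich ones could survive Vertrel, band at a similar density and shield their RNA from benzonase. The naked spike would still be digested, the buffer blank would be clean, and enrichment over total RNA would resemble selective packaging. We could spend six months removing cargo that was never inside.

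I would run the workflow with one addition: alongside each batch, process equal numbers of capsid-free cells identically, collecting the same gradient position even if nothing is visible. Compare RNA amounts and species per cell equivalent, and report only the excess as candidate cargo. Recommend disassembly and reassembly only if that excess, per milligram of capsid, is above specification.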